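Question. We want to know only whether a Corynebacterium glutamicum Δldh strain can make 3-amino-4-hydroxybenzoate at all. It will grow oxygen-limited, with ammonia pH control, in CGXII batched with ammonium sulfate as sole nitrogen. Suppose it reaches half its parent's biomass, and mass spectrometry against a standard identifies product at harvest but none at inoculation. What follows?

Model answer. Weak growth on a reduced recipe always raises the possibility that underfeeding is being mistaken for incapacity. Here it is likely, because this CGXII lacks urea, which restores Δldh growth from roughly half to about the parent's level by an unknown route. Anyone blaming redox balance would need to test urea, and anyone shortlisting producers would need product per biomass.

However, a shortfall misleads only when the conclusion depends on how well the strain performs. This question asks whether synthesis happens, and a poor medium cannot counterfeit a compound that appears during cultivation. We can conclude that the strain makes the product, and report that from this run, with no further medium comparison.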